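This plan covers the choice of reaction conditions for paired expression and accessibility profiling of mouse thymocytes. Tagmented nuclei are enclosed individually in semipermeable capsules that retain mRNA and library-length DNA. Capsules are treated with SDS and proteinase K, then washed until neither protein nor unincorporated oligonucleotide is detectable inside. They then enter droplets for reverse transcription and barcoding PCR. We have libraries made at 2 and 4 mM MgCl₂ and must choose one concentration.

Extra magnesium can raise ATAC background when Tn5 and free adapters accompany nuclei into RT-PCR, as is likely after only EDTA and brief washing. Here, digestion destroys the enzyme and adapter removal is verified, so decoy DNA and an adapter blocker are not indicated. We will make the standard comparison. Libraries will be downsampled to equal depth and scored for RNA UMIs, genes, unique ATAC fragments and fraction of reads in peaks per nucleus. We will select the concentration with better RNA recovery, provided routine ATAC quality checks pass.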